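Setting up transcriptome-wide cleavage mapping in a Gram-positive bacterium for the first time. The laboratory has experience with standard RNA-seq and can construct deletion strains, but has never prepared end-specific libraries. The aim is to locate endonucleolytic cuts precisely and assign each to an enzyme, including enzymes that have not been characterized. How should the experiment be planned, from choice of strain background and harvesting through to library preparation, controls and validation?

I'd map both 5′ and 3′ ends in exonuclease-deficient strains, where cleavage products survive, then assign sites by their loss in endonuclease mutants.

- For strains, use wild type, an RNase J1 mutant to stabilize downstream fragments, and a PNPase mutant, ideally lacking further 3′ exonucleases, for upstream fragments. Delete candidate endonucleases in those backgrounds, or deplete essential ones by CRISPRi.
- Harvest three replicates at an OD600 near 0.3 into an equal volume of cold methanol. Lyse quickly, extract with phenol and retain small RNAs.
- Ligate adapters carrying unique molecular identifiers before fragmentation, deplete rRNA, and aim for 10 to 20 million reads per library.
- Split 5′ libraries into untreated for monophosphates, T4 polynucleotide kinase-treated to add hydroxyl ends, and RppH-treated to identify transcription starts. Dephosphorylate RNA for 3′ libraries with kinase without ATP. Unknown enzymes may leave either chemistry.
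- Include spike-ins with known ends and standard RNA-seq, so lost expression isn't mistaken for lost cleavage.

Adjacent 3′ and 5′ peaks are the best evidence of a cut, since single ends may have been trimmed. In Bacillus subtilis lacking J1, for example, hydroxyl ends can lose two nucleotides and appear as monophosphates downstream of the real cut. Other species may differ, so check the kinase-treated library before assigning a position or chemistry. Group unassigned sites by motif, structure and chemistry to guide candidate screens. Validate with primer extension, catalytic-mutant complementation and purified enzyme.

Pilot wild type and the J1 mutant first, checking a known site before building every strain.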